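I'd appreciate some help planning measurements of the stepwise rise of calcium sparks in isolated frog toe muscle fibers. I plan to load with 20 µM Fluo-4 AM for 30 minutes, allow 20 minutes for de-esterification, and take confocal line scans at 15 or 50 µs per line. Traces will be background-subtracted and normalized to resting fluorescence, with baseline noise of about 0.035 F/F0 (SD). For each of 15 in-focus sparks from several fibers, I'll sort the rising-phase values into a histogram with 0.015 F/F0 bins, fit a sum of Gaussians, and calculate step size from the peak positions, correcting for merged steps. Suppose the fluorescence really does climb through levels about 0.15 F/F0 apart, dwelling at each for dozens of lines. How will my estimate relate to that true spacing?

If the estimate came out wrong despite a clean baseline, the fault would most likely lie in turning the trace into peaks. Binning is one candidate, but 0.015 F/F0 gives ten bins per step and more than two per noise SD. It adds only about 0.004 in quadrature, widening each peak by under 1%. Bins would need to be several times wider to merge levels, and ragged counts in individual bins should not dominate Gaussians of realistic width.

The baseline also cannot reveal how photon noise grows during the spark. At twice resting fluorescence, the SD would be roughly 0.05, reducing the separation from about 4.3 SD to 3. The highest levels of bright sparks may therefore blur, but the lower ones remain distinct, and dozens of lines locate each to roughly 0.01. An occasional merged pair produces a conspicuously wide gap, which the planned correction addresses.

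The estimate should therefore land close to the true 0.15 F/F0, probably within roughly 10% across 15 sparks, with no appreciable bias from binning. The well-separated lower levels will provide the most reliable spacings.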